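To learn what a transcription factor does at an enhancer, we mutate its sites and watch a reporter. If expression vanishes, we call it an activator. But sometimes its job is to hold off a repressor. Mutate the repressor's sites too, and the expression comes back.

Immunologists remove cells instead. In one kind of viral infection, mice lacking either CD4 or CD8 T cells survive poorly, while mice lacking both survive about as well as controls. Nobody knows why, although the remaining subset may do damage when unrestrained.

The mechanisms need not match. In each case, the disappointing result depends on something that was left in.

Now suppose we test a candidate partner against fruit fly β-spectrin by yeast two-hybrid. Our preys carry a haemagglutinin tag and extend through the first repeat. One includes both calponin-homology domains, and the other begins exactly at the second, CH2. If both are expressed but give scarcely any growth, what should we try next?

We have made one removal and stopped, although what remains could be restraining the activity. Intact CH2 may be our equivalent of the repressor sites or the surviving T cells, in which case we would abandon a true partner.

The analogies cannot tell us where to cut. That comes from mouse βII-spectrin, where removing CH1 leaves paralemmin-1 binding barely detectable, but also removing the first helix of CH2 makes it strong, probably by unmasking the site. For the fly, this is only a suspicion. Align the proteins and start a prey inside CH2, at the equivalent of mouse residue 185. Compare it with the helix-containing prey across 0–200 mM 3-aminotriazole. If the helix inhibits, the shorter prey should tolerate more. Since a cut fold can be sticky, check specificity with bait point mutants.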